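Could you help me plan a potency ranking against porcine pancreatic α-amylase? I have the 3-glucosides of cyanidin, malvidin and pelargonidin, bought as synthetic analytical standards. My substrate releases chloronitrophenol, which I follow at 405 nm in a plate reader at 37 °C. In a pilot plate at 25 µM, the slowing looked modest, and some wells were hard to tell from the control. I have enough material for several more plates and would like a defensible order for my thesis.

Stay with your plate reader. Absorbance becomes doubtful with preparations made from black carrot, including HPLC isolates, which can exaggerate the chloronitrophenol signal and hide inhibition, possibly through compounds carried over from the plant. Your standards are synthetic, so nothing has been carried over from a plant. Commercial monoglucosides at low concentrations can reasonably be ranked at 405 nm, and you do not need calorimetry for this job.

1. Prepare stocks of known concentration, dilute them into assay buffer, and leave them for an hour to equilibrate at the assay pH.
2. Set up each compound at final concentrations of 12.5, 25 and 50 µM. Go no higher, because the pigment's own absorbance begins to swamp the signal.
3. Include uninhibited controls, a reference inhibitor such as acarbose, and an enzyme-free blank for each compound at each concentration. Keep solvent, substrate and pH identical throughout, and use at least triplicate wells.
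4. Warm the plate to 37 °C, start the reactions with equal amounts of enzyme, and record absorbance at short intervals.
5. Fit the early, linear part of each trace and subtract the slope of its blank.
6. Calculate percent inhibition as 100 × (1 − corrected sample slope/corrected control slope).
7. Repeat on separate days with fresh dilutions, then order the compounds at equal concentrations. Report a tie wherever the difference is within your uncertainty.

Replication will matter most. A cyanidin glycoside at 25 µM should slow the enzyme by only about 10–25%, so modest effects are normal, and pipetting scatter can blur them on a single plate.

Results with anthocyanins are not uniform across laboratories, so check that your order holds from day to day and that the reference inhibitor behaves consistently. Then report the ranking for your enzyme, substrate and pH.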